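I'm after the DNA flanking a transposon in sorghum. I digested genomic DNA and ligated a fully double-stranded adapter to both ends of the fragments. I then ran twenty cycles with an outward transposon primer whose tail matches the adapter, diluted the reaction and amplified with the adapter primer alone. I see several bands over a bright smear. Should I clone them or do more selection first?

Select further. Counting competing fragments overstates background when each needs two rare degenerate priming events within a few cycles and junctions need just one. Your ligation already put primer sites on both ends of ordinary fragments, so their numerical advantage is real, and those bands may be repeats. Follow standard practice by remaking the library with a vectorette or splinkerette adapter. Amplify with an untailed transposon primer and the appropriate adapter primer, then nest. Accept products whose sequence runs through the transposon's end into flanking DNA.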